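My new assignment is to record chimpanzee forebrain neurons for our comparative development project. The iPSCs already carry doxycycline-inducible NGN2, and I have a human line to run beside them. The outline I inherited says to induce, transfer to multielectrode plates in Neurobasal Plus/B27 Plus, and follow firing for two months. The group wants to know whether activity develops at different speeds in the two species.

A difference in timing will only be interpretable if both cultures represent the same brain region. Freshly induced human NGN2 neurons still read regional cues, and immediate Plus steers them posteriorly even after forebrain patterning. Spikes would give me no warning, so I might mistake a regional difference for a species difference.

I will therefore replate into ordinary Neurobasal with vitamin A-free B27 and wait seven days before changing to Plus. That alone will not create forebrain cells, so the iPSCs first get six days of 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2, with one day in E6 and five in N2B27. Only after washing will I induce with 2 µg/mL doxycycline for two days.

This schedule rests on a few human lines, and I cannot assume that it transfers to chimpanzee. For each species, I will give sister wells Plus immediately, after a week or never. Two weeks after replating, I want high FOXG1 and TBR1 with little HOXA1 or PRPH before committing to the long recordings.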